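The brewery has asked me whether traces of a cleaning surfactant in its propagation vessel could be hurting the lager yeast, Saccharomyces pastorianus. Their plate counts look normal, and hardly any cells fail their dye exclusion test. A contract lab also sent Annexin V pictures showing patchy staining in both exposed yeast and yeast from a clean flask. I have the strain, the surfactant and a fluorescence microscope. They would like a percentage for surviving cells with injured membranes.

This yeast buds, so my first concern is that healthy mothers may display phosphatidylserine at their scars. With around half of growing cells scarred, those pictures could mostly reflect past divisions. I can't simply deduct the clean-flask value, because the share of mothers may differ, and an injured mother might have been positive anyway. I need new images that show the scars.

I'll split one log-phase culture into mock and surfactant flasks, adding a 0.02% SDS flask for reference, and start with three hours in rich medium. Next I'll loosen the walls at room temperature using about 50 µg/ml Zymolyase 100T in buffered 1.2 M sorbitol. I'll try 60–90 minutes, looking for a time that lets the probe in but leaves scars recognizable. Then come 20 minutes in red Annexin V, a Calcofluor white stain, and two-color imaging from the top of each cell to the bottom.

The decisive thing is chitin shape. A patch on a ring belongs to a scar and gets dropped. A patch on a spot stays, since chitin builds up at wounds as well. My figure for each flask is 100 × (cells with one or more patches outside scars) / (all cells scored). Burst or evenly red cells go in another column.

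The basis for this is slim even in laboratory yeast, so I must see whether mock patches really favor rings here, how often, and whether the extra patches fall on spots.

Their dye result doesn't reassure me, because repair that depends on calcium seems to shut most holes before dye gets through. I'll give undigested cells 15 minutes in DAPI medium with nothing, surfactant, 20 mM EGTA, or both. If only the last stains strongly, that points to wounding and resealing, though EGTA could also make cells more fragile. Local Pkc1-GFP recruitment to the cortex would strengthen the case if I can get a tagged strain.

I'll describe my percentage as cells exposing phosphatidylserine outside scars, since it can't tell the brewery how many were ever injured.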